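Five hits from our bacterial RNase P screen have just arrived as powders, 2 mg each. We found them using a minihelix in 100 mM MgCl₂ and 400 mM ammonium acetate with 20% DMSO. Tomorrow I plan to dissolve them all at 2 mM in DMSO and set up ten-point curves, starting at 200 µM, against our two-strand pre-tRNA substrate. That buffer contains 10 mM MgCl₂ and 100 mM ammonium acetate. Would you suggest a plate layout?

Leave the powders dry for another day. Your design needs 100 × 200 / 2,000 = 10% DMSO, and I would expect that alone to suppress cleavage. The successful screen offers no assurance, because an enzyme comfortable in about 30% DMSO on a minihelix at high ionic strength may manage only about 2% with your new substrate and buffer. Some assays suffer even at 1%.

Make plate one a compound-free test in the new conditions. Give replicate columns to 0, 0.5, 1, 2, 5 and 10% DMSO, and matching columns to PEG 200. Find the highest level of each that preserves the solvent-free initial rate. Evidence on these limits is sparse, so let this plate decide.

Use DMSO if a soluble stock can deliver 200 µM within your limit. At 1%, that means 20 mM. Otherwise, try PEG 200 at up to 10% final, testing solubility on a small portion.

On plate two, run the curves at constant solvent, with vehicle and solvent-free columns. Read while product accumulates linearly, then check the apparent inhibitors on a denaturing gel.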